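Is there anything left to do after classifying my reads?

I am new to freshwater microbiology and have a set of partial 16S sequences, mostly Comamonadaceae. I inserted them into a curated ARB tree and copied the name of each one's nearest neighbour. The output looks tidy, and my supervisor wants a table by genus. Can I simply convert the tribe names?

Your family assignments should be fine, but some tribes do not translate into one genus. Lhab-A2 seems to be part *Limnohabitans* and part *Polaromonas* relatives, so converting it wholesale can overcount *Limnohabitans*. The size of that error is unknown, so check your own data.

The key is to let the references be realigned as well. With genera this similar, small alignment mistakes can move branches, and inserting reads leaves those mistakes in place.

Download a spread of references from each candidate tribe, along with almost complete sequences from cultured representatives of all adjacent genera, including *Rhodoferax*, *Curvibacter* and the two above. Take out the gaps and give MAFFT the whole collection with your reads. Run maximum likelihood and Bayesian analyses under a model chosen from the data. Rerun them on the original alignment, and with every sequence shortened to your amplicon.

If a tribe breaks apart, follow the piece containing your reads. Enter a genus when the realigned trees support it at both lengths and any diagnostic probe sites agree. For the remainder, enter Comamonadaceae plus the tribe name.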